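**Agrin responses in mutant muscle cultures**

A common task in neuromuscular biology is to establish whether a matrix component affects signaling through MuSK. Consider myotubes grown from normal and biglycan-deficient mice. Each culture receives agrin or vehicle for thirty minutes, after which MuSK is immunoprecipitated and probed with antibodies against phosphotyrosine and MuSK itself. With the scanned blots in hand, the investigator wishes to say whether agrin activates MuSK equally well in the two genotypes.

Dividing phosphotyrosine by precipitated MuSK gives a ratio, R, whose denominator includes receptors inaccessible to agrin. A matrix defect may redistribute MuSK without changing its abundance. R then understates activation if the surface share has fallen and overstates it if that share has risen.

Each experiment therefore needs extra dishes that receive no agrin and so preserve the starting surface pool. Biotinylate these with a membrane-impermeable reagent, quench, lyse, and recover the labeled proteins with streptavidin. Surface MuSK, S, is the recovered MuSK divided by a stable control such as transferrin receptor. Total MuSK, T, comes from the input. Cytosolic proteins should be absent from the eluate, and unlabeled cells should give no signal.

Subtract vehicle from R and normalize all three quantities to wild type. Compute R × T/S before averaging replicates, and show it alongside R and S.

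Interpret the result cautiously, because the approach rests on few replicates in one culture system. Blot for surface LRP4, since coreceptor supply may contribute, and measure acetylcholine receptor clustering, which may follow overall phosphorylation instead.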